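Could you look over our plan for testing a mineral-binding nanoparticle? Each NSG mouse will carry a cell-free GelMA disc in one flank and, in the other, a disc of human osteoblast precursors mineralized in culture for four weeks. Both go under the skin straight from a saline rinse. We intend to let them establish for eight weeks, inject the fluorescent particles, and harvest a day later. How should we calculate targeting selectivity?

Use the ratio of background-corrected fluorescence per gram in the mineralized disc to that in the control, but move the injection forward first. Your discs receive no osteoinductive factor, so their mineral may resorb. Expect it to be detectable in weeks 1 to 3 and largely gone from about week 5. At week 8, a good particle could give a ratio near one because it has nothing to bind.

1. Confirm that the mineralized discs are visible on CT before surgery.
2. Scan a few pilot mice weekly through week 5, with a fixed threshold and a hydroxyapatite phantom. This matters because the timing rests on limited evidence and may vary by donor.
3. Multiply mineralized volume by mean mineral density, and divide by each disc's baseline value to track retention.
4. Inject around week 2, just after a scan confirms the target, and finish by week 3, or sooner if retention is falling substantially.
5. Verify mineral in the explants by histology.

If you need the eight-week schedule, add BMP-2 at implantation.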